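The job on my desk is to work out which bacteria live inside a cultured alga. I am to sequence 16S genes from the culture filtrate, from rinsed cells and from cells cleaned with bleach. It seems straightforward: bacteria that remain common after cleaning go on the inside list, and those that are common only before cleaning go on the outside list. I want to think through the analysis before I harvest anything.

The outside list is the weak point. It assumes that an internal bacterium will always keep a substantial share of reads after bleaching, and there is a counterexample. In Cladocopium, a chlamydial symbiont occupies both the interior and the wall, and its large share in rinsed cells collapses to a few percent or below with bleach. My alga won't necessarily have anything comparable, but my read tables could not tell me, because true surface dwellers fall away too.

So I need a way to see where the depleted taxa are. At harvest I will fix an extra portion of rinsed cells and keep it away from the bleach.

Once the reads arrive, I will flag everything that is common in rinsed cells and scarce in bleached cells. I will report both shares, and set the rinsed profile against the filtrate to judge association with the host. It is tempting to read a tenfold fall as meaning that a tenth lives inside. That would be wrong, as each share is calculated against a different total.

For each flagged taxon I will do fluorescence in situ hybridization on the fixed cells, using a probe that targets it specifically and an antisense probe as a negative control. I will scan a few dozen positive cells from top to bottom on the confocal microscope, then count the signals within each cell and on its wall from orthogonal views.

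If I see clear internal signal, the taxon is at least partly intracellular, no matter how steep its decline. If I see signal only at the wall, I can say that it is surface-attached in the cells I checked. For confirmation of internal residence, I can turn to transmission electron microscopy.

I will start a third list, headed "closely associated, inside or tightly attached, location unresolved," and every flagged taxon will stay there until I have imaged it.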